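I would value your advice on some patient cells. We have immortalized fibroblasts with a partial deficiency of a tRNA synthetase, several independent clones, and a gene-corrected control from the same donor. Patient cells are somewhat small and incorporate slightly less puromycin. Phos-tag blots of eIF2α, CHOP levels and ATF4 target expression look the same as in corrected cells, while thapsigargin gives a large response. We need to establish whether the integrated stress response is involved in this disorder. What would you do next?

I would measure ATF4 translation before setting the pathway aside. Your cells have always lived with this defect, and adaptation can leave a weak, persistent response invisible in both blots and transcripts. Several negative markers therefore cannot exclude it. Nor can thapsigargin, which tests those assays far above the level that matters here.

**Build the lines.** Use a construct in which ATF4's two upstream open reading frames govern a red fluorescent protein. A second copy of the same promoter should drive GFP, giving each cell an internal reference for expression and general translation. Transduce fewer than half the cells, and sort patient and corrected lines alike.

**Treat and acquire.** Split each line between vehicle and 24 hours of 500 nM ISRIB, which counteracts phospho-eIF2α. Include overnight 250 nM thapsigargin to show that the construct responds. These doses need titrating in fibroblasts. Record 5,000 or more singlets per sample on a flow cytometer, on four different days.

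**Normalize.** From the per-cell red/GFP values, calculate R = sample median / same-day median of vehicle-treated corrected cells. Each day counts once, and the spread between days tells you whether four suffice.

**Rescue.** Express blue-tagged wild-type synthetase, or the blue protein alone, and compare R among blue cells.

**Interpret.** I would be persuaded by R repeatedly exceeding 1 across patient clones, with both ISRIB and wild-type enzyme moving it toward the corrected value. Make sure loss of green is not the whole effect. Also fit a genotype-by-treatment interaction, because corrected cells may respond to ISRIB too.

Experience with this assay is narrow, and no threshold is established, so ribosome profiling would be a useful check. Look for more footprints on native ATF4 without correspondingly more mRNA. Finally, follow cell size and puromycin incorporation through roughly a week of ISRIB. An active response need not explain either defect.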